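An electrophysiologist would expect that making two sets of heart cells beat at the same pace could only sharpen their comparison. In cells derived from stem cells, however, pacing can hide a genetic difference in electrical beat length, probably because the stimulus comes before their starting voltages diverge.

Someone studying secretion might equally trust an antibody that flags released von Willebrand factor. But it holds that cargo at the cell surface and, when actin is also disrupted, greatly increases fusion between storage granules, probably because membrane recovery stalls.

The mechanisms differ, but both observing tools intervene in a living process. Users of our overlap analysis service can face the same difficulty.

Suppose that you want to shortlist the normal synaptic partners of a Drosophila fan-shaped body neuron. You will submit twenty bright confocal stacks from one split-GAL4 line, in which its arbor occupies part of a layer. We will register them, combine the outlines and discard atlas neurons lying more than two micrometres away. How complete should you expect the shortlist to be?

The driver is your pacing electrode or antibody: it makes the observation possible, and no stack is free of it. The list may well be too short. We say so because a split-GAL4 line can apparently leave its labelled arbors truncated, though nobody knows how commonly, or whether toxicity is responsible. Real partners in the missing territory would be discarded, even with flawless imaging.

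Before excluding anyone, send us images of recognised cell types from this line and from others, so that we can look for shortening peculiar to yours. Please also supply the target from an independent driver, or an electron microscopy reconstruction from another genotype, matched by soma, tract and other arbors. If it spans the layer, we will use that extent. If no such source exists, we will provide lists for both partial and full coverage, and flag the exclusions as provisional.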